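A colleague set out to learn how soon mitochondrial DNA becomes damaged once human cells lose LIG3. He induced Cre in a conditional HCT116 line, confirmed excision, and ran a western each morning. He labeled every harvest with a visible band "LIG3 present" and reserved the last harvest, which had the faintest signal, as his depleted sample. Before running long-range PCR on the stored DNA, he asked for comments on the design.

The labels assume that visible protein is working protein. In DT40 cells that assumption fails: ligation is largely gone two to three days after deletion, but the band remains after apoptosis begins. Some of his "present" samples could therefore lack activity, and his final sample could mainly reflect cell death. The mismatch is unexplained and reports from other labs are mixed, so he should test for it in HCT116.

He should repeat the series, taking DNA, an apoptosis score, and a dialyzed high-salt whole-cell extract at each harvest. He can then react 0.5 to 2 µg of extract with 50 ng of linearized, cohesive-ended plasmid for an hour at 25°C with ATP and magnesium. After gel separation, products/(products + linear substrate), compared with a control dilution series, estimates what activity survives. An inactive extract should stay inactive at tenfold input and recover with purified LIG3.

Although this reaction mostly detects LIG3 in DT40, human extracts may draw more on LIG4, so he needs ligase-deficient controls. It also does not measure the mitochondrial pool separately. Once specificity is established, he should count harvests with minimal joining and little apoptosis as depleted, whatever their bands show.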